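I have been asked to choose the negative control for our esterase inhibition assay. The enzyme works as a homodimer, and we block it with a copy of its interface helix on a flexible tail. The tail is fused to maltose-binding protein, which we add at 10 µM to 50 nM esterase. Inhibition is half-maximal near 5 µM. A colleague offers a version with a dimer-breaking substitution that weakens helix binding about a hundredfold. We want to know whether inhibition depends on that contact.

I would distrust this mutant if the helix were attached to the esterase itself, because tethering can keep a weakened motif concentrated enough to inhibit fully. That would call for a scramble. Here the helix sits on a separate protein, so the enzyme sees only the 10 µM we add. The mutant should need roughly 500 µM for half inhibition, so I expect it to cost only a few percent of activity. I will use it, comparing both carrier fusions at equal concentrations against untreated enzyme in the same buffer.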